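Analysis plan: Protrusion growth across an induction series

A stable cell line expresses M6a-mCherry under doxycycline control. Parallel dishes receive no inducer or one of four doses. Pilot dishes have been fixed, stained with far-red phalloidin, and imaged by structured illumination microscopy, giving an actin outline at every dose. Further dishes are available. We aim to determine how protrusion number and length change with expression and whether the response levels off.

These images record only structures that survive preparation and take up the label. Induced tubules contain little actin, so phalloidin misses their distal parts regardless of resolution. DiI-C18 can also fill them poorly. Either stain could miss more as induction rises, flattening the curve.

We will therefore trace mCherry. Because uninduced cells provide little tag signal, the reference at each dose will be a line carrying mCherry on a non-tubulating surface membrane protein.

Before collecting the series, we will compare tag counts and lengths live and after fixation in both lines. A fall in either will move acquisition to fast, gentle live imaging. Paraformaldehyde can shorten fine protrusions or roughly halve their number, although M6a losses are unmeasured. Agreement between two fixed channels cannot exclude this damage.

To include uninduced dishes, we will try NBD-C6-sphingomyelin, which fills tubules more completely and is compatible with mCherry. If fixation proves acceptable, cells will receive 4% paraformaldehyde for 30–60 minutes, then 5 µM stain in PBS for 1–3 hours at room temperature, followed by gentle, detergent-free rinses.

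Support for this stain is qualitative and rests on one protein. At each induced dose, we will trace both channels independently and calculate detection (stain count/tag count) and coverage (stained length/tagged length of matched tubules), scrutinizing the longest tubules. A shortfall from one exceeding repeat-tracing error will require another label or optimization and revalidation.

The endpoint will be attached protrusions over 5 µm in about 30 cells per line and dose. We will also report complete length distributions and separate fragment counts. Rapid repeat frames will reveal trembling, and any immunostaining will follow fixation to avoid tubule collapse. We will not classify the structures as filopodia, because many may form by retraction.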